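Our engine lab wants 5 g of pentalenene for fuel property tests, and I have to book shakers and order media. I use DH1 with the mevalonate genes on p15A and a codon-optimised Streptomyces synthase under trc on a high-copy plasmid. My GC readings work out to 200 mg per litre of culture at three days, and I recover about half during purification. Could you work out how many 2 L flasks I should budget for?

A quick calculation gives 50 litres, or 200 flasks at 250 mL each, or 100 at 500 mL, but it treats your titre as fixed and could commit you to three times the necessary work. A trc construct can make too little synthase despite good codons and high copy number. Farnesyl diphosphate (FPP) then goes unused and inhibits mevalonate kinase. Settle the strain before booking.

1. Clone the synthase on its own under T7 in a ColE1-type vector. Use DH1(DE3), because your current host has no T7 RNA polymerase. Keep the p15A pathway on a moderate promoter such as lacUV5.
2. Make a matching DH1(DE3) strain with your trc plasmid. Try both at several IPTG doses before adjusting the broth. Dose alone cannot balance two modules that both respond to it.
3. Use 500 mL of Terrific Broth with 4% glycerol and 100 mL of nonane per flask, at 30°C for 72 hours after induction. This recipe is practical, although it is not a proven optimum.
4. Take readings on each of the three days. Titre is the concentration in nonane times the nonane volume remaining, divided by 0.5 L.
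5. Measure soluble synthase and cellular FPP if you can. Higher enzyme and titre with lower FPP point to a relieved bottleneck. If FPP is still high, look at folding or slow turnover. If it is low with no extra product, look at supply or burden.
6. Dry a pilot overlay, remove the nonane under reduced pressure, purify on silica with hexanes and determine the fraction recovered.
7. Calculate flasks as 5,000 mg ÷ (titre in mg/L × 0.5 L × fraction recovered), rounding up and adding spares.

If titre triples and recovery stays at half, you will need 34 flasks. That is a reasonable hope for this bacterial enzyme, but the evidence is narrow, so place the order using your own pilot figure.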